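When does a biological difference really belong to the reagent? Preparations of the milk protein lactoferrin can bind similar amounts of iron yet inhibit yeasts very unequally, probably because some contain potent fragments. A yeast tested only against pure, intact protein could look resistant.

Heart-derived cells, likewise, can stop dividing with one lot of the respiratory poison antimycin A and keep growing with others, for unknown reasons. In both cases, how sensitive the cells appear depends on something the supplier never specified.

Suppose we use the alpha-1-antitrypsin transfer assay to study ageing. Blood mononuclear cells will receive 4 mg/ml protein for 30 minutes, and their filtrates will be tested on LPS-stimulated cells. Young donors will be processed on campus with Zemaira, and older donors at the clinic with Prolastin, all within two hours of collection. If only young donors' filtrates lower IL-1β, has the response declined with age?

Supplier and age change together, so older donors could be misclassified just as the yeast was. Indeed, the products alone predict this outcome. Suppression is associated with free Cys232 thiol, though not proven to require it. Zemaira's manufacture includes a reducing step and leaves plenty, while thiol-poor Prolastin does little or nothing. Before comparing groups:

1. Measure every lot's thiols per molecule after buffer exchange.
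2. Ignore potency in ATP-triggered assays, where the order is reversed.
3. Pilot one thiol-rich lot and reserve enough for both sites.
4. Retest both age groups with that lot.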